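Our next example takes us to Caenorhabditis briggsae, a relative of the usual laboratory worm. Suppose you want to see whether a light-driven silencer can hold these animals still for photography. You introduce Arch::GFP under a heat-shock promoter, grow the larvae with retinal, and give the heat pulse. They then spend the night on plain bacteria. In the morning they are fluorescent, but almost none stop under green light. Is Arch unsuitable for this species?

Notice the night on plain bacteria, which is just when the protein was being made. In C. elegans, induced Arch takes around 12 hours to become fully effective, and free retinal seems to give out around 6 hours after withdrawal. You get fluorescent protein with little cofactor and essentially no paralysis. The same mismatch could explain our result without any species difference.

So put those worms on bacteria with 500 µM all-trans-retinal, wait at least 3 hours in the dark, and try again with 550 nm light at 11–16 mW/mm². Keep some unfed for comparison. If only the fed worms stop, they were missing cofactor.

For your photographs, leave the animals on retinal after the pulse and work 12–24 hours later. In C. elegans, a full day of that feeding buys at least another day of function without it.

These numbers are tentative even there, and they may not carry over to C. briggsae. Run a time course with continuous retinal and with none before you judge the tool.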